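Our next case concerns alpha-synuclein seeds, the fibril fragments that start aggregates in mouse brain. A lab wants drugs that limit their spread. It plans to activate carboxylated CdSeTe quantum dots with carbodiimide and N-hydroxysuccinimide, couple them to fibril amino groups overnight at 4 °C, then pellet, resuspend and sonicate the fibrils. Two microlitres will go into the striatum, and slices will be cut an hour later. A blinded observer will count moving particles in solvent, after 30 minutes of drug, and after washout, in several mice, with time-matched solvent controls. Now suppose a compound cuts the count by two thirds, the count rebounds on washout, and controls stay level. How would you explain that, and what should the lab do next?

We begin with what the controls tell us. Dying slices, fading fluorescence or a dwindling supply of particles would all lower the count, but none would recover on washout, and the solvent controls would decline as well. Blinding guards against wishful counting. We can therefore attribute the fall to a reversible action of the compound.

We might wonder whether attaching a bulky quantum dot stops a fibril from seeding, so that we are watching the wrong thing. A dot is roughly 10–20 nm across, while even a 50 nm fibril fragment contains around two hundred protein molecules. The dots are attached to fibrils that have already formed, and sonication afterwards exposes fresh ends, which is where growth occurs. Complete loss of seeding is therefore unlikely. More importantly, our readout is movement over a few hours, which requires no new aggregation. For the label to mislead us, it would have to send fibrils along a different transport route with a different drug sensitivity, and weaker seeding alone would not do that. The same labelled material is also present before, during and after treatment, so it cannot explain the fall and rebound.

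Because the particles had an hour to enter neurons before slicing, and the effect appears within 30 minutes, we would look first to their transport along axons. The count alone does not tell us whether the compound acts on motors, tracks, carrier vesicles or the signals regulating them.

We conclude that the compound reversibly inhibits the movement of labelled seeds and is a real hit. The lab should establish a dose–response curve, check whether normal cargoes such as mitochondria keep moving, and then test whether a tolerated dose reduces distant alpha-synuclein pathology in mice over the weeks following injection of ordinary fibrils.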